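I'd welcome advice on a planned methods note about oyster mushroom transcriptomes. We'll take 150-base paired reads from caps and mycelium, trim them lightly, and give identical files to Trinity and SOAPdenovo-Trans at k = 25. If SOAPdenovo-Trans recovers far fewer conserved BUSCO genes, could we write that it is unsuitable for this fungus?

Identical files sound fair, but they test different methods at just one level of processing. The method whose needs lie furthest from that level will be undervalued. Chemists see this when they compare photocatalysts in a DMSO-rich solvent: iridium complexes dissolve well, while deazaflavin reacts with it and degrades, hiding its good performance in water.

Your equivalent of the solvent is light trimming. In plants it adds a little to Trinity's completeness, yet can cut SOAPdenovo-Trans's by about half at k = 25. I can only suspect the same for your fungus and read length, but you would risk blaming the software for its input.

To support that claim, you need trimming suited to each assembler. Apply Rcorrector, then compare light trimming with Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, tolerating the loss of around a quarter of the reads. If trimming is responsible, SOAPdenovo-Trans's BUSCO recovery and mapping rate should rise. Also run the strict set at k = 21 and with multiple k-mers, where it can be as complete as Trinity or more so, and report each program's best result with its settings.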